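An ecologist would naturally assume that middling scores for several land cover classes mean mixed habitat. In merged maps, however, they also arise where the sources disagree, so species from poorly classified places can appear to like edges.

A microscopist likewise trusts the best alignment score when locating a small image within a slide. But mutual information counts tissue paired with glass as agreement, so a partly empty window can win. Both measures reward an incidental feature along with the intended one.

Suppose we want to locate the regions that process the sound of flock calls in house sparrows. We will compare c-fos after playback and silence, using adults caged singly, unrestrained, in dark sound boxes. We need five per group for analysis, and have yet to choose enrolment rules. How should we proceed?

Our marker also answers to several influences, and the group with more of an unwanted one will score too high. Movement could mimic hearing as disagreement mimics edges, or glass a match. Half or more of zebra finches may hop to playback in darkness, inducing the activity gene ZENK around their song nuclei. Sparrows may similarly yield false auditory regions, so check their behaviour.

1. Film an infrared pilot, and divide five by the fraction staying awake, silent and still to get the number to test.
2. Tally movements blind in both groups, from an hour before the session to its end.
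3. Fix one stillness threshold from resting controls before examining tissue.
4. Build the hearing map from awake, silent birds that meet it, reporting movers separately.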